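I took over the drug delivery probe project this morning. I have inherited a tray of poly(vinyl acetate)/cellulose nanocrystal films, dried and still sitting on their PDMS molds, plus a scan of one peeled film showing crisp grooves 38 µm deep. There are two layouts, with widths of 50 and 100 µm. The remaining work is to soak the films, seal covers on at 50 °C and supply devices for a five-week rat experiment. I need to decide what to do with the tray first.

I should press these films on their molds, between PTFE sheets at 90 °C for an hour, before peeling any more. That crisp scan is tempting, but unpressed grooves would probably end up only 10–20 µm deep after soaking and bonding. I'll press the covers too, find the lowest pressure that works on spares, and judge by bonded cross-sections. For the rats I'll take the 50 µm layout, since wet 100 µm roofs can stick shut despite pressing. Animal evidence is slim, so I'll check flow again at removal.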